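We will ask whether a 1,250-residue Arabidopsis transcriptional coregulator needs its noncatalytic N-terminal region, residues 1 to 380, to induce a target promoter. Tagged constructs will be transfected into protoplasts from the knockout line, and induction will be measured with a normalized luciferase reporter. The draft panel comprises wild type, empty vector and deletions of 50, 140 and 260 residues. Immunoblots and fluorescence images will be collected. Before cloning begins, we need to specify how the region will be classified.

Most analysts would first call the region essential if all three deletions were expressed but inactive. We will not, because nested truncations can share a defect that says nothing about the need for the missing sequence. Partial recovery with a longer deletion is known in one large viral protein in cultured cells. It is only a possibility for this plant protein, so we will check directly.

We will add a construct lacking all 380 residues. Two independent clones will be assayed and blotted beside wild type, empty vector and any inactive shorter deletion. Activity will be calculated as 100 × (construct − empty vector) ÷ (wild type − empty vector). Mislocalized constructs will stay in the analysis because they can still work.

If the remainder is undetectable, we will move the boundary. If it accumulates but is inactive, we will measure the endogenous target transcript and test partner binding. An apparently folded remainder that fails both functional endpoints will support a requirement. If it reproducibly exceeds empty vector, we will classify the region as dispensable in this assay and report the percentage.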